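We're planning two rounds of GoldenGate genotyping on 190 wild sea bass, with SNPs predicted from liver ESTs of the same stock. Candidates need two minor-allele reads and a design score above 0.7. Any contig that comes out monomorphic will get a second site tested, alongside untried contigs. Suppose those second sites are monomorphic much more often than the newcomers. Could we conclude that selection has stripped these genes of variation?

Your argument counts the two sites as independent witnesses, although both predictions come from one source. When a source is wrong once, its other claims become less trustworthy, so repeated negatives can arise with no biological explanation.

Here the source is the alignment. The same erroneous reads, or one rare haplotype, probably support several predicted SNPs along a contig. By selecting contigs with one monomorphic site, you would enrich for such alignments, and might report selective sweeps in genes that vary normally at positions you never assayed.

So that result wouldn't establish selection. Monomorphism ordinarily carries over within EST contigs. On limited evidence, expect about half of working retries to be polymorphic, against roughly seven in ten on untried contigs. Assay failure barely carries over, probably because it reflects trouble under a particular oligo.

To investigate selection, resequence those genes from genomic DNA and measure their diversity directly. To gain markers, fill round two from untried and failed contigs equally, avoiding the failed oligo sites. Either should give about 1.5 times as many markers per assay as the monomorphic contigs, which belong last.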